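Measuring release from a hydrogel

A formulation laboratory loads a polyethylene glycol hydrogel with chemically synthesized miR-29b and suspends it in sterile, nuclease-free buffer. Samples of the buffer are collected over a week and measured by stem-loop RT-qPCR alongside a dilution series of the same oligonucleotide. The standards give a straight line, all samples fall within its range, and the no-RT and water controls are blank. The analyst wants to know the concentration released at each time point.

Read the concentrations directly from the standard curve, without DNase treatment. Digestion matters when a sample may contain DNA encoding the miRNA precursor, as total RNA from plasmid-transfected cells does. Such DNA gives a signal that largely depends on reverse transcription and therefore escapes the no-RT control. Here the RNA was made chemically and released into clean buffer, so neither plasmid nor genomic DNA is present. Fit Ct = m × log10(concentration) + b to the standards, calculate each concentration as 10^((Ct − b)/m), and multiply by any dilution factor.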